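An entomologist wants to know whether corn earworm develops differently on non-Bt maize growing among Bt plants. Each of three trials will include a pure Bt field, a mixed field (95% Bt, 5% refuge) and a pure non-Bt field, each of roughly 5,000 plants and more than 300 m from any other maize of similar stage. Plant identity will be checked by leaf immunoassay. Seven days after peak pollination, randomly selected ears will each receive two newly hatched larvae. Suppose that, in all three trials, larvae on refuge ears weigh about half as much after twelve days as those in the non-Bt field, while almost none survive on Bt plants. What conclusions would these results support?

A hatchling placed on a refuge ear first eats silk, which is maternal tissue and makes no toxin, although some Bt pollen may be lodged there. Within days it reaches the kernels. Many were fertilised by the surrounding Bt plants and express toxin in their embryo and endosperm, even though the plant's leaf tests negative. Meal by meal, the larva meets a mixture of toxic and harmless tissue, suffers gut damage, pauses and resumes feeding. It stays on a living ear throughout, so its weight reflects real field exposure. On a Bt plant, toxin is present from the first bite, consistent with almost none surviving.

A control larva could also meet Bt kernels if pollen blew in. However, maize pollen is heavy and mostly settles within metres to tens of metres, and any arriving from beyond 300 m competes with the output of 5,000 local plants. Cross-fertilisation should be roughly a fraction of a percent, whereas a substantial share of kernels would be needed to shift mean growth. It would also shrink the observed difference, so it cannot explain it.

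By day twelve, the fastest control larvae may be finishing feeding and leaving to pupate, while delayed refuge larvae are still eating. Losing the largest controls would again tend to understate the gap, and is unlikely to create a twofold difference in three trials.

The results would support the conclusion that larvae grow substantially more slowly on refuge plants in a 95:5 blend than in a pure non-Bt stand, and that the Bt plants are highly effective against this population. Sublethal exposure through cross-pollinated kernels is the likeliest cause, which kernel immunoassays could confirm. Such refuge ears are therefore not equivalent to a separate refuge, although twelve-day weights alone do not establish reduced adult emergence or faster evolution of resistance.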